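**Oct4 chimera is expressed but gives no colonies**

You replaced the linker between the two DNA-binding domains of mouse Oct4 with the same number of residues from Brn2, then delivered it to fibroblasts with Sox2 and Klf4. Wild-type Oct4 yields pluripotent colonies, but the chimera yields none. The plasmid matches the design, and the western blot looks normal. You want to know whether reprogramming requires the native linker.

**Possible cause.** The homeodomain begins with a basic cluster. If the donor's cluster is longer, an equal-length exchange can bring its first residue along as "linker". One extra arginine beside a DNA-binding element may make a partly active protein look dead.

**Remedy.**

1. Mark the full run of arginines and lysines in each parent, including any before the formal homeodomain boundary.
2. Align the runs at both ends, putting a gap inside the shorter one.
3. Start the swap after the last structurally equivalent residue of the POU-specific domain.
4. Stop just before Brn2's cluster and resume at the first residue of Oct4's, even if the protein's length changes.
5. Read both junctions, confirming that the cluster retains Oct4's sequence, length and charge.

If this changes your construct, test both versions beside wild type at matched expression. Blame the linker only for the defect they share.

The evidence for this effect comes from one paralog pair and leaves open whether charge or spacing matters. A neutral residue at the disputed position helps you check.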